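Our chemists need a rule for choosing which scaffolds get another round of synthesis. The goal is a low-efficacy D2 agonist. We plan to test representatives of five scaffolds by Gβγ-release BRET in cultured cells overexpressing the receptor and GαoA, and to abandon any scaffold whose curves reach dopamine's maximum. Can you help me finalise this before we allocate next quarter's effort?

Choose scaffolds by their arrestin recruitment maxima, measured with added GRK2. Very weak agonists can look full at GαoA when D2 is overexpressed, in all likelihood through signal amplification, so your rule could discard exactly the chemistry you want. Not every lab sees this, so compare aripiprazole with dopamine up to about 10 µM in both assays at one read time. A clearly partial GαoA curve for that weak agonist would persuade me to use submaximal GαoA plateaus too. Until then, abandon no scaffold for matching dopamine there.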